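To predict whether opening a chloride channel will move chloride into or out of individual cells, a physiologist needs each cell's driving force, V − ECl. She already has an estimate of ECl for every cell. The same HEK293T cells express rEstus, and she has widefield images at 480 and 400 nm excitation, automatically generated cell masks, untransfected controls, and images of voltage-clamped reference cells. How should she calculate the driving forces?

Sensor inside organelles can be almost invisible at 480 nm yet bright at 400 nm, regardless of surface voltage. After autofluorescence subtraction, a whole cell therefore gives

R ≈ M480/(M400 + C) = Rtrue/(1 + C/M400),

where M is membrane fluorescence and C is internal sensor fluorescence, which untransfected controls lack. Variable C lowers R, pushing inferred voltage upward and potentially reversing the predicted chloride flow.

To minimize C, select only the 480 nm rim, avoiding internal 400 nm spots. Ratio those same background-corrected pixels, calibrate with identically selected reference membranes, and then subtract ECl.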